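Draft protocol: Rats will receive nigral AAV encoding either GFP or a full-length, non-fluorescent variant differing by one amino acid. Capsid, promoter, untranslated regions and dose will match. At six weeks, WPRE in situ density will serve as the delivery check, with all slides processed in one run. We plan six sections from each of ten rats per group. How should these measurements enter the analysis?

Comments: Variation between staining runs is the obvious worry, but there is only one run.

Density is an indirect measure, and averaging cannot rescue it if the groups convert input into signal differently. That happens when calcium chelation blocks recruitment of the damage marker galectin-8, making injured membranes look intact. It also happens with non-coding AAV controls, whose faint puncta suggest underdosing, probably because RNA lacking a reading frame is retained or degraded.

Here, however, both transcripts have a complete reading frame and are nearly identical. The condition for that bias is missing, so analyze density as usual:

1. Measure background-subtracted density at six matched nigral levels, blind to group.
2. Average the sections to give one value per rat.
3. Compare groups with ten replicates each, reporting the difference and its confidence interval.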